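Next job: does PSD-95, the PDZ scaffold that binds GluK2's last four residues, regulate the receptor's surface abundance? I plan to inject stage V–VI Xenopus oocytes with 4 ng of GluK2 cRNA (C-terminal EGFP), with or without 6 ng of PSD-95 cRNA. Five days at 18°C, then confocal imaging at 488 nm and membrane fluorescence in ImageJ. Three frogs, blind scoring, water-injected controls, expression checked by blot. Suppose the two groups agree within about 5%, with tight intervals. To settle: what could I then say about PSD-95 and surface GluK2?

The obvious reading is that PSD-95 has little or no effect on surface GluK2 in oocytes. Three frogs, blind scoring and tight intervals would make the agreement convincing, and the blot would show that both proteins were made.

What could undo it is the position of the tag. EGFP is often tolerated on a receptor, so the question is whether it disturbs the particular interaction being tested. A PDZ domain holds the last few residues of its partner in a groove and grips the free terminal carboxylate. Fusing EGFP to GluK2's C-terminus turns that carboxylate into a peptide bond and adds roughly 240 residues after the motif. Every tagged subunit is affected, so I should expect PSD-95 binding to be largely or completely lost.

The two groups would then agree whether or not PSD-95 regulates the native receptor. Sharing the tag between groups doesn't help, because it removes the very route by which they were meant to differ. Neither the water controls nor the blot would reveal this.

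The construct needs changing before I inject. I'll put an HA tag or EGFP at the extracellular N-terminus, just after the signal peptide, and leave the tail native. Antibody labelling of intact oocytes will then measure surface receptor directly, as would surface biotinylation of untagged GluK2. I'll confirm association with PSD-95 by co-immunoprecipitation and include a receptor lacking the last four residues, which should lose any effect that depends on PDZ binding.

So the obvious reading does not hold. With the current design I could say only that PSD-95 doesn't measurably change the membrane fluorescence of a GluK2 fusion whose PDZ motif is blocked. Whether it regulates normal GluK2 would remain untested.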